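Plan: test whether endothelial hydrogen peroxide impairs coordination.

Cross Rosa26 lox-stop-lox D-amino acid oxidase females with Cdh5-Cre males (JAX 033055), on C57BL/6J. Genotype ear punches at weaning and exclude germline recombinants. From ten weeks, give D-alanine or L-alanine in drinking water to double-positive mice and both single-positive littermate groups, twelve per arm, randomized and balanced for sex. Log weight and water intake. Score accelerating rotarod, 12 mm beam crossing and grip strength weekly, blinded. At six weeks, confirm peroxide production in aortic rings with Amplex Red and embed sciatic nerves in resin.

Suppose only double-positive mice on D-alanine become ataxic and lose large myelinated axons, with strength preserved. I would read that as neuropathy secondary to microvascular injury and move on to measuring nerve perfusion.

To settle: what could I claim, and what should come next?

Ataxia with loss of large myelinated axons and preserved strength points us toward proprioceptive sensory neurons, whose cell bodies lie in the dorsal root ganglia. The question is how peroxide came to injure them.

Several alternatives are already covered. Native D-amino acid oxidase in the kidney and hindbrain also consumes D-alanine, but single-positive littermates share that exposure. Double-positive mice on L-alanine control for carrying Cre and expressing the enzyme. Weight and intake records address dehydration and unequal dosing, while excluding germline recombinants removes the obvious route to body-wide expression.

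What remains is our assumption about where the enzyme is made. A Cdh5 driver earns its endothelial label from expression in vessels, which does not establish that it stays silent in sensory neurons. With a Rosa26 stop cassette, even brief Cre activity during development switches expression on permanently in that cell and its descendants. Ear punches would miss recombination confined to ganglia, and aortic rings show only that the aorta makes peroxide. If sensory neurons express the enzyme, D-alanine can readily reach them through the permeable ganglion capillaries, and they would poison themselves. Every control would look exactly as described.

The selective sensory pattern makes this worth taking seriously, because ischemic nerve injury is often patchy and involves motor fibers too. It does not exclude injury from ganglion vessels, but measuring perfusion would not settle the matter. Endothelial peroxide could reduce flow while neuronal peroxide independently destroys the axons.

We could claim that activating the oxidase in Cre-recombined cells causes ataxia with a probably sensory neuropathy. I am confident that calling it microvascular risks blaming the wrong cell, though I cannot say that neuronal expression is present. Before perfusion work, I would localize the transgenic enzyme in dorsal root ganglion sections from untreated double-positive mice, using neuronal, glial and endothelial markers. If it appears outside the endothelium, I would repeat the key comparison with an independent endothelial driver verified to spare those cells.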